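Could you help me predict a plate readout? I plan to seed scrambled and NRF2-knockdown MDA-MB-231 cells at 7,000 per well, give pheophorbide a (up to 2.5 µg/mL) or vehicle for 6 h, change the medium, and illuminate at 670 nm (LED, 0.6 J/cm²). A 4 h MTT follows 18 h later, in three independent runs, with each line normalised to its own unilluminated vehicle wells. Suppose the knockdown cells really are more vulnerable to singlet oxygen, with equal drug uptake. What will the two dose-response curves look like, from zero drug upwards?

You would expect both curves to start near 100% and fall as pheophorbide a increases, with the knockdown falling sooner.

That could change if the red light injured cells by itself, since your reference wells are unilluminated. The curves would then start below 100%, perhaps further below for the knockdown. However, 0.6 J/cm² is a very small dose. Even if about 3 mm of medium absorbed all of it, the warming would be roughly 0.5 °C, and in practice most passes straight through. The cells' own pigments also absorb weakly at 670 nm, far too little to cause appreciable killing at this fluence. Your illuminated vehicle wells should therefore match the dark ones, while normalising each line to itself removes baseline differences in growth and MTT reduction.

The straightforward prediction holds. The curves begin together at about 100%, separate most at intermediate doses, and converge near the assay floor if the top dose kills most cells in both lines. The knockdown curve lies to the left, with a lower IC50.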